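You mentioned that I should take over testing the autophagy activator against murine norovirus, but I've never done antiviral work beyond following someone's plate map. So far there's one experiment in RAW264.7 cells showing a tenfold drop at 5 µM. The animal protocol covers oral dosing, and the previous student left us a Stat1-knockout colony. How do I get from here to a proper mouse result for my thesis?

Confirm the cell result first, and don't commit to the Stat1 knockouts yet. Autophagy proteins help interferon gamma control murine norovirus, so your compound could need signaling that those mice lack, and a working drug would then look like a failure.

Spend the first month on three independent dose responses, using eight threefold dilutions from 30 µM, an MOI around 0.05 and a 24-hour harvest. Measure infectious virus by plaque assay or TCID50, with matched DMSO, 2'-C-methylcytidine as a positive control, and parallel uninfected viability wells. Have someone experienced watch your first titration. Look for a reproducible tenfold drop and a CC50 at least ten times the EC50. Check autophagic flux by blotting LC3-II with and without bafilomycin, although attributing the effect to autophagy will need genetic evidence.

Then compare bone marrow macrophages from wild-type and Stat1-knockout mice of the same genetic background, so that strain differences can't explain the result. Calculate the log drop against each genotype's own DMSO control, since the knockouts may grow more virus. If activity survives in both, your colony is usable. If it disappears in the knockouts, use wild-type mice, and you have a mechanistic result for the thesis. If it fails in both, resolve that before using more animals.

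Meanwhile, genotype the colony, screen it for existing norovirus, and confirm that the protocol covers infection, strains and humane endpoints. Run an oral pharmacokinetic and five-day tolerability pilot with about three mice per dose, perhaps at 10, 30 and 100 mg/kg if existing toxicity data allow. You need active concentrations in the intestine without weight loss.

My default efficacy model would be wild-type C57BL/6 mice with the persistent CR6 strain, measuring fecal shedding through day seven and then ileum and colon loads. Acute MNV-1 in the knockouts is better for showing protection from disease if the compound works in their cells, but they can deteriorate within days. Compare vehicle, two doses and the positive control, starting treatment at infection. Expect eight to ten mice per group, randomize, blind the readout and repeat once. Keep treatments in separate cages, with several cages each, because mice reinfect one another and cage is your real experimental unit.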